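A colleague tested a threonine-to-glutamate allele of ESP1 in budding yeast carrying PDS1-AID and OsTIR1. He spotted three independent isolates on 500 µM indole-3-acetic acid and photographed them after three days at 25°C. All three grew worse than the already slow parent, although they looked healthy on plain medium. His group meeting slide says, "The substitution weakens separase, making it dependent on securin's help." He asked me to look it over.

Before presenting this, transform the parent with centromeric wild-type ESP1 or empty vector and compare their growth on auxin. Your slide assumes that depleted cells are short of separase activity, as deletion cells are. A degron leaves some securin, however, and can make cells sick through unrestrained separase.

If the extra copy also impairs growth, your mutant behaves like additional enzyme, and the slide should say "more active." Rescue by the extra copy would rule out that inference, while no effect would leave the direction unsettled. Checking in pds1Δ won't decide it, because both weak and hyperactive alleles can aggravate the deletion.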